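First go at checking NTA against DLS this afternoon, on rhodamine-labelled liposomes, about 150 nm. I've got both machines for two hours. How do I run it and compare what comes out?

Run both from one stock in 0.1 µm filtered buffer at 25 °C. Spend 20 minutes on a buffer blank and 100 nm beads, then take three DLS readings at about 0.1 mg/mL lipid.

For NTA, dilute that another 1,000-fold and adjust to 20 to 100 particles per frame. Record five 60-second videos in scatter mode with fixed settings. Try fluorescence last, if you have a green laser and suitable filter, using flow to limit bleaching.

Compare the Z-average and PDI with the NTA mean, mode and SD, using iterative track length correction if available. Expect NTA to read about the same or up to 20% smaller, because DLS favours brighter, larger vesicles. NTA's (SD/mean)² is a rough counterpart to PDI. Keep it number weighted, as converting to intensity can make vesicles look too uniform. Make each NTA dilution just before loading, since dilute liposomes stick to tubes.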